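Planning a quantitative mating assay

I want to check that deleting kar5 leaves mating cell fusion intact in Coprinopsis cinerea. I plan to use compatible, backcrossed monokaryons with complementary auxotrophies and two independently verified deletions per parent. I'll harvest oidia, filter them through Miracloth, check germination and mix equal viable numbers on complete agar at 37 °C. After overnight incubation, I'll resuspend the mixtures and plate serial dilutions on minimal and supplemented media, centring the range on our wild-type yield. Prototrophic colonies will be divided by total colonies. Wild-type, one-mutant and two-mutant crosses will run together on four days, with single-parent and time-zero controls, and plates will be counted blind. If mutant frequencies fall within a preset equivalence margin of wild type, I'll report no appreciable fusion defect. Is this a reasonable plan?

What matters most is what a fused cell must do before it counts as a prototroph. Kar5 is expected to act in nuclear fusion, so in budding yeast this selection would confuse failed karyogamy with failed cell fusion. In Coprinopsis, however, compatible partners form a dikaryon whose nuclei remain separate throughout vegetative growth and fuse only in the basidia. The two nuclei complement each other's auxotrophies through shared cytoplasm, so a karyogamy defect should not prevent colonies on minimal medium. Your two-mutant cross also removes the possibility that a wild-type partner masks a defect by supplying the protein.

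Before that point, the oidia must germinate and meet. Complete agar at 37 °C supports both auxotrophs, and checking germination and matching viable numbers guards against mistaking poor spores for poor fusion. Overnight growth will produce germlings and small hyphal networks, which resuspension breaks up unevenly. Your ratio therefore measures prototrophic colony-forming units and is only an index of fusion. That is acceptable for a comparison with wild type handled alongside, particularly as you already have a wild-type yield to set the dilutions. An endpoint could miss a brief delay, but your claim concerns an appreciable defect.

After plating, unfused partners might cross-feed or mate on the selective agar. The time-zero mixtures estimate that background, while the single parents reveal reversion or growth on carried-over nutrients. Some clumps may complete fusion after transfer, but they would still need functional fusion machinery to establish a dikaryon. Finally, colony formation also requires nuclear migration and stable dikaryotic growth. A low mutant frequency would therefore be ambiguous, but you propose to draw your conclusion from equivalence, and a substantial fusion defect is unlikely to be neatly cancelled by better growth across independent deletions.

I would go ahead as planned. I am reasonably confident that frequencies within your preset margin would support reporting no appreciable cell fusion defect under these conditions.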